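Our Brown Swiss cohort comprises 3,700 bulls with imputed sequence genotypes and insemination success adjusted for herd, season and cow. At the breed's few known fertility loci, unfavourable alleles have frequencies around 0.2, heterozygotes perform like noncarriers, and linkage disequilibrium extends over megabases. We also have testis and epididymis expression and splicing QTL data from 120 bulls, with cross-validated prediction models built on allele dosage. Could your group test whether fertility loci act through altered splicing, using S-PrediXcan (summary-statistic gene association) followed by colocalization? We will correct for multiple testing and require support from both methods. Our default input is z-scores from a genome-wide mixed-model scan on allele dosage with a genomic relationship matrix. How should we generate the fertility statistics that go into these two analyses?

If a fertility locus acts through splicing, I expect a shared variant to drive both signals, and both methods to detect it. Could I get that without mediation? Relatedness is addressed by the relationship matrix. Megabase linkage disequilibrium is harder, since 120 bulls may not separate neighbouring causal variants, and both methods could be fooled together. Hits will therefore be candidates.

Could real mediation look like nothing? Heterozygotes perform like noncarriers, so the known loci are recessive. At frequency 0.2, I expect about 148 affected homozygotes and 1,184 unaffected heterozygotes, to whom a dosage model assigns half the effect. Dosage captures 2q/(1+q) of the locus variance, which is one third. A recessive z-score of 6 would shrink to about 3.5. That could fail multiple-testing correction and leave colocalization favouring a splicing signal alone. Splicing itself can still be additive, with fertility suffering only when both copies are affected, so I have no reason to discard the molecular models.

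Can I simply substitute recessive statistics? Colocalization assuming one causal variant can use their effects and standard errors, because it asks whether the same variant explains both traits. S-PrediXcan, however, scales its weighted sum using dosage covariance, and homozygosity indicators have different variances and correlations. Swapping only the z-scores would miscalibrate it. Keeping additive scores for that step is valid, but because both methods must agree, the weak scan would still decide what passes.

The covariance therefore has to change with the coding. With the existing weights, that gives a test of recessive association at splice-predicting variants, although its effect estimate no longer means fertility change per unit of splicing.

I would generate the fertility statistics from a recessive mixed-model scan, keeping the adjusted phenotype and relationship matrix and coding each variant as the probability of minor-allele homozygosity, wherever there are enough homozygotes to test. These statistics would feed both analyses. My one precaution is to recompute the variances and covariances used with them from that same coding in the 3,700 bulls, with prediction weights aligned to the same alleles, and report the gene test as a modified S-PrediXcan.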